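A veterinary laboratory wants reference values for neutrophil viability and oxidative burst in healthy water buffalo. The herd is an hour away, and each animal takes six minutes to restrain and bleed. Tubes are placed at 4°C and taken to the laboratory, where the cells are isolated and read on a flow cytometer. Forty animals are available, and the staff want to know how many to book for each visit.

The number follows from what happens to a neutrophil after collection.

1. Each cell passes from viable to early apoptotic to membrane-damaged. Call the counts in these states L, E and D. Chilling does not halt this progression, and citrate dextrose buys no time over EDTA.

2. Dye exclusion reports (L + E)/(L + E + D), which stays high while E grows. The viability we need is L/(L + E + D), where L is negative for both annexin V and propidium iodide. Identify neutrophils with a suitable granulocyte marker and exclude only debris by scatter, so that dying cells stay in the denominator.

3. This fraction depends on storage time. In chilled cattle blood, expect about nine tenths to be viable for the first three hours, about four fifths at six, and a third or more to be apoptotic by twelve. Burst declines too. Reference values from blood held all day would therefore partly describe storage damage, however many animals were sampled.

4. The first tube waits longest. Its delay is the sum of bleeding time B, packing P, travel T and handover H. Requiring isolation within three hours, with a margin M, gives B ≤ 180 − P − T − H − M, in minutes.

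5. With P = 10, T = 60, H = 10 and M = 30, B is at most 70 minutes. At six minutes each, eleven animals fit. Book four batches of ten, each driven off at once, with the same timing relative to feeding.

6. Function can vary within the window, so record each delay and plot results against it. Fix and report medium glucose, which also affects burst.

7. The three-hour input rests on limited cattle evidence and needs validating in buffalo. Process paired tubes immediately and at the longest planned delay, compare burst, and count individual preparations reaching 80% viability. Shorten the schedule if many fail.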